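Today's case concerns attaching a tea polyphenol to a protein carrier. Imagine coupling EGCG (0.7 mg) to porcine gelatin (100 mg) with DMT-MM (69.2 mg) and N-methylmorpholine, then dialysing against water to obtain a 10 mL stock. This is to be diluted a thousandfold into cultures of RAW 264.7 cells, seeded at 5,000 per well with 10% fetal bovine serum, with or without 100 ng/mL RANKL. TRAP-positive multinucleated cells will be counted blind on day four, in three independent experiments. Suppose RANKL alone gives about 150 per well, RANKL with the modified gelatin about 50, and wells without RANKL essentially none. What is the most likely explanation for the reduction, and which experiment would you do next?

The detail to notice is how little material reaches the cells. After dilution, we have about 10 µg/mL gelatin and at most 0.07 µg/mL EGCG, or roughly 0.15 µM. Could we nevertheless be losing osteoclasts through toxicity? EGCG generally needs tens of micromolar to kill cultured cells, and the gelatin is a trace beside the several milligrams per millilitre of serum protein. DMT-MM would be only about 25 µM even if it all survived, and hydrolysis and dialysis will take it far below that, with N-methylmorpholine dialysing away too. Cell killing is therefore an unlikely explanation for a two-thirds reduction.

Our most likely explanation is that the modified gelatin inhibits RANKL-driven osteoclast formation. Next, we should find out which component is responsible by comparing the conjugate with matched doses of free EGCG, gelatin taken through the coupling procedure without EGCG, and a simple mixture of the two. If the conjugate suppresses osteoclast counts more than these do, we can conclude that attaching EGCG to the carrier increases its effect.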